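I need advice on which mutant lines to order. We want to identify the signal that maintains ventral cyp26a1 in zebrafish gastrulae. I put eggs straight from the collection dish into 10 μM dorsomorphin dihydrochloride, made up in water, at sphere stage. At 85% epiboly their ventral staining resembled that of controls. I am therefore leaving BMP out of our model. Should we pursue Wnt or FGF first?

Keep BMP in the model until you repeat this without chorions. They reportedly blunt this treatment considerably, so your negative may be false. Free 3-hour embryos using 0.5 mg/mL pronase, stop at the first collapsing chorions, and wash three times in E3. Hold them submerged on agarose, then give 10 μM drug or water at sphere. Run both conditions on intact siblings too, since the chorion evidence is anecdotal. If the freed, treated embryos are moderately dorsalized and lose ventral cyp26a1, put a BMP pathway mutant first on your order.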